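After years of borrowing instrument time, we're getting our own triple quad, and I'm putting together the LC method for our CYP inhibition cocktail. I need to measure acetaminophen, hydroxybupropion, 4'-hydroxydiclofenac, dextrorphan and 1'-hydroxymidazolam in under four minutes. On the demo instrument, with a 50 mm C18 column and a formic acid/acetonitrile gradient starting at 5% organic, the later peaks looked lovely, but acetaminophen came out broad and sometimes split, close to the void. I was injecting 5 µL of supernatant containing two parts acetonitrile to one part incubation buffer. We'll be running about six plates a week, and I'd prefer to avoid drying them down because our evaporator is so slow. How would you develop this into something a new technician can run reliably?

Your injection solvent is almost certainly responsible, since 67% acetonitrile carries acetaminophen down the column before it can focus. Dilute instead of drying.

- Quench with labelled internal standards included, centrifuge, and mix 25 µL supernatant with 150 µL of 0.1% aqueous formic acid. Inject 5 µL.
- Assuming a 2.1 mm column, run 0.5 mL/min at 40°C. Hold 5% for 0.4 minutes, ramp to 95% by 2.3, hold until 2.7 and re-equilibrate until 3.7.
- Confirm that you can quantify 10% of uninhibited activity. If sensitivity is short, try 1 µL undiluted. If retention is weak, use an aqueous-compatible C18 starting at 2%.

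Check that phenacetin, if used, separates from acetaminophen, which it can generate in the source. Give your technician a system suitability mix with written pass limits for every plate.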